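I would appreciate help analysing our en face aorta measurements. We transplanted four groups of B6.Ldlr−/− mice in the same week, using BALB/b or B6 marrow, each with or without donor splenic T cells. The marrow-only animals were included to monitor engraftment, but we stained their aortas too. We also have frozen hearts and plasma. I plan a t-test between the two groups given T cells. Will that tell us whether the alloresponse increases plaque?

Your engraftment controls are the baselines you need. The proposed t-test mixes the alloresponse with the donor's inherited susceptibility, because plaque macrophages come from the graft. BALB/b recipients can end up with less plaque than B6 recipients even when alloreactivity has enlarged their lesions.

1. Within the BALB/b recipients, subtract mean plaque area after marrow alone from the mean after marrow plus T cells. Report this as your primary result, with a confidence interval. Marrow alone causes little graft-versus-host disease and has the same genetics.
2. Do the same subtraction for B6. It should be near zero if the effect requires a mismatch.
3. Fit plaque area against donor, T-cell addition and their interaction. The interaction tests whether those two effects differ.
4. Repeat the analysis on the roots, and assay total and VLDL cholesterol, since higher lipids could explain extra plaque.

This estimates the effect of adding alloreactive T cells, without showing that allogeneic transplantation is worse overall. Results differ among laboratories, so compare your two marrow-only groups to check how much the donor matters in your hands.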